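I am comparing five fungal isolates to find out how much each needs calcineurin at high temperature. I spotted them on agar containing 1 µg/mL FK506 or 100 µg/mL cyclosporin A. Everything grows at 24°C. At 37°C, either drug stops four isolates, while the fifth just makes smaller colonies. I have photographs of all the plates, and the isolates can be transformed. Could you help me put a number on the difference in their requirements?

Growth on a drug plate reflects both how much the cell needs calcineurin and how much calcineurin remains active. Each drug must enter, escape efflux, and bind its partner, FKBP12 for FK506 or cyclophilin A for cyclosporin A. Both can fall short in one isolate while stopping its relatives, so expect deletion to hurt your fifth isolate more.

1. Make two independent catalytic subunit deletions per isolate, ideally complemented at the native locus.
2. Spot fivefold dilutions of parents and mutants on vehicle and both drugs. Incubate for 48 hours at 24°C and 37°C.
3. Take your number from the untreated mutant versus its untreated parent, allowing for defects at 24°C. Losing n spots means roughly a 5^n-fold reduction.
4. Suspect incomplete inhibition if that mutant grows worse than the treated parent.
5. Compare the mutants in triplicate shaken cultures at both temperatures for up to 96 hours. Agar can understate dependence further, because a mutant's advantage there may disappear in liquid.

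Evidence for the gap between drug and deletion is limited, so your photographs cannot be corrected with a standard factor.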